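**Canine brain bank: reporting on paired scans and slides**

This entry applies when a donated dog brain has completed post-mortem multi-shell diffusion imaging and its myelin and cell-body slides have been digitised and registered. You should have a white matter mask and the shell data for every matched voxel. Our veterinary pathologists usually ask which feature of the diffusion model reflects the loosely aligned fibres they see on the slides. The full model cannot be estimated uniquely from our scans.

1. **Quantify both stains.** Record area fraction and structure tensor dispersion for each, and save the correlation matrix. Loosely aligned tissue often carries less myelin.

2. **Compute l=0 and l=2 invariants per shell.** These capture mean signal and anisotropy regardless of tract direction.

3. **Always fit the stain metrics together.** Centre them and solve Y = Xβ, including an intercept as the baseline. This is the step that protects the report. Fibre spread and axon replacement look alike in anisotropy and are told apart by a modest difference in the mean. Omit myelin density, and its effect on the mean leaks into the dispersion slope. The pathologist may then be told, with near certainty, that extra-axonal space has replaced axons.

4. **Calculate Δy = βδ.** Use the metric's 0.1th to 99.9th percentile interval for δ, which excludes extreme outliers. Estimate the covariance C by bootstrapping voxels, so that unreliable measures count for less.

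5. **Build the reference patterns.** Take about 20,000 draws from priors suited to fixed dog brain and perturb every parameter. Pair opposing fraction changes, because fractions must total one. Learn the derivative's mean μ and covariance Σ against baseline signal, which avoids needing a unique fit.

6. **Score the candidates.** Use Δy ~ N(aμ, a²Σ + C) and integrate out a, since neither the size nor the sign of the change is known. Normalise the results.

7. **Repeat with one metric at a time.** Note any change of winner, because it reveals overlap between metrics. There may be none if density and dispersion are uncorrelated.

8. **Verify the match.** File the measured and predicted plots with their chi-squared distance. A dispersion finding requires practically unchanged means. Write "unexplained" when nothing fits, since some candidate always comes first.

9. **State the limits.** The procedure rests on sparse evidence, so never skip steps 7 and 8. It handles only single parameters or swaps, and features invisible to our stains remain uncontrolled.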